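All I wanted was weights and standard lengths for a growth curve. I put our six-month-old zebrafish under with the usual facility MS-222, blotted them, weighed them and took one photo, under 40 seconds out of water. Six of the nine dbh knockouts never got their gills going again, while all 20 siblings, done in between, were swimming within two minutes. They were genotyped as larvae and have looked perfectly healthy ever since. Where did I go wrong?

Your technique sounds fine, given that all 20 siblings recovered. The problem was most likely the dose. Adult dbh knockouts often die after the usual 0.16 mg/ml MS-222, however healthy they look at rest, but generally survive half that. The mechanism is unknown, but MS-222 depresses breathing and the heart, time in air adds hypoxia, and fish without norepinephrine or epinephrine may be unable to compensate. Handling stress may contribute too.

For weights and lengths, you can skip the anesthetic. Move each fish with a briefly drained net into a tared beaker of system water, then photograph it from above in a shallow dish over a ruler. Measure all genotypes this way, and do a few siblings by both methods so you can relate the new weights to the blotted ones. Try one knockout first and watch it overnight. If even that upsets it, settle for lengths, transferring by cup.

When you need anesthesia, agree with your vet on 0.08 mg/ml, buffered (4 ml of 4 mg/ml stock plus 196 ml of system water). The margin is uncertain, so again try one first. Allow for slower induction without strengthening the bath, and remove the fish as soon as it loses balance. Should the gills stop, gently pipette aerated water through the mouth straight away and continue for several minutes.

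Your three survivors are too few for a good curve and may be unrepresentative, so start another cross, using heterozygotes because knockouts also sometimes die around mating. Put a half-dose warning on every adult tank that could hold knockouts.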